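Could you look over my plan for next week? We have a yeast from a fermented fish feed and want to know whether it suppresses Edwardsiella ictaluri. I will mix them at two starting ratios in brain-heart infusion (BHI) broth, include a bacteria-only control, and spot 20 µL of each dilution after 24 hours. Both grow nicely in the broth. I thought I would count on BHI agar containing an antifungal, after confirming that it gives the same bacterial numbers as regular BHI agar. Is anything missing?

The main thing to add is bovine liver catalase, at 100 U/mL, in any agar you count from. Regular BHI plates can give you patches of E. ictaluri where you expect single colonies, probably because scattered cells cannot cope with peroxide in the medium. Your antifungal check could then pass simply because both agars fail alike. Yeast catalase might also help nearby bacteria grow and disguise suppression. Here is how I would proceed.

1. Work out the powder from its label. Milligrams per litre are 100,000 divided by the activity in U/mg, so a 4,000 U/mg lot calls for 25 mg. Dissolve and filter-sterilize it just before use.
2. Bring the autoclaved agar down to 45–50 °C, since hotter agar inactivates the enzyme. Stir the catalase in gently and pour straight away, making plates with and without antifungal. Pour a few plain ones too, and store everything chilled and shielded from light.
3. Spot one pure E. ictaluri series on all three agars. Each tenfold dilution should give about a tenth as many colonies. Patches followed by empty spots suggest that lone cells are failing. If you see that despite the supplement, test the enzyme for bubbling in hydrogen peroxide and remake the plates.
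4. Assess the antifungal plates against the catalase-only plates. Spot the yeast by itself as well. If it is easy to distinguish and does not overgrow the bacteria, you can drop the antifungal.
5. Set up three or more cultures for each ratio and the control, and plate their tenfold dilutions on a single batch.
6. Keep the plates at 30 °C. Overnight may be enough, but count again at 48 hours and settle on a time when totals have stopped rising.
7. Score only well-separated colonies. For CFU/mL, multiply the average per spot by the dilution factor and divide by 0.02 mL.

This recommendation comes from bench experience with one strain, without testing of other doses or of the peroxide explanation. If step 3 gives equally high, cleanly separated counts without catalase, your strain and medium can do without it.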